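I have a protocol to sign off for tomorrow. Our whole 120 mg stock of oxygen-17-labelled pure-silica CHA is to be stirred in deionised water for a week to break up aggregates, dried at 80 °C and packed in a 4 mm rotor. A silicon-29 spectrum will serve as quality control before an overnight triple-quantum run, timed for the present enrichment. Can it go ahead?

What bothers me is that the quality check can't see the property we need. Bonds that break and re-form can rebuild much the same network from new atoms, and here ordinary water would supply those atoms. We could pass the sample and then find that much of its label had gone down the sink.

CHA's hydrophobicity won't save it. A week of stirring exchanges around 40–50% of its oxygen, so I should expect 50–60% of the signal and need three to four times the scans. I won't sign this version. We'll loosen the aggregates dry. If that fails, I'll give a small portion the identical wet treatment and compare its dried oxygen-17 intensity per milligram with the original's before risking the stock.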